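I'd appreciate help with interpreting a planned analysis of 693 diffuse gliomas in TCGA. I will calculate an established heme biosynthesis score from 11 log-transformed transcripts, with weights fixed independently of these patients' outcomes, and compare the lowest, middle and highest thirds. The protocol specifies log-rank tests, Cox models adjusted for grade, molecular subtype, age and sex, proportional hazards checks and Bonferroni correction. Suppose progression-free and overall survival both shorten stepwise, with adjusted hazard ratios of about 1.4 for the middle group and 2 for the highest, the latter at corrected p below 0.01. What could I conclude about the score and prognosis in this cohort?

The score's weights were fixed without reference to these patients' outcomes, so the survival analysis is a fair test of it. Adjustment for grade, molecular subtype and age also matters, because these dominate glioma prognosis and many expression scores merely track them. Your hazard ratios describe what remains after that adjustment.

It is natural to wonder whether dividing a continuous score into three groups could produce the pattern. Cutpoints create spurious associations when someone tries many and keeps the one that best separates the curves. Yours are thirds, chosen in advance and set by the score's distribution alone. If the score were unrelated to outcome, grouping it this way would not raise the chance of a false positive. The usual cost is lost information and some statistical power, which works against finding an effect.

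The shape of the result is reassuring too. Hazards rise from 1 to about 1.4 to 2, or roughly 40% at each step, as you would expect from a graded relationship. With about 231 patients per group, shifting a boundary modestly would reassign a small share of patients with similar scores. The exact hazard ratios would move a little, but a twofold difference between the top and bottom groups, separated by the whole middle third, would be very unlikely to vanish. The grouping gives no reason to weaken the conclusion.

With the planned proportional hazards checks satisfied, you can conclude that a higher heme biosynthesis score is associated with shorter progression-free and overall survival in this cohort, independently of grade, molecular subtype, age and sex. Report both hazard ratios with their confidence intervals. The score carries prognostic information, with an estimated 40% higher hazard in the middle third and about twice the hazard in the highest third compared with the lowest, the latter significant at corrected p below 0.01.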